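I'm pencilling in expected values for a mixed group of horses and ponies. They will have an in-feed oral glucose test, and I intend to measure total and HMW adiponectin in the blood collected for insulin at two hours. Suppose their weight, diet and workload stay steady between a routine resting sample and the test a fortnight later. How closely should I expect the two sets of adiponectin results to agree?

For total adiponectin, I expect no detectable shift. For HMW, I should expect the test-day median to be roughly 20–50% higher, even in animals whose health is unchanged. My instinct is to treat it as a slow marker, but it rises within those two hours. The meal is probably responsible, though the mechanism is unknown.

The rise won't be even. It tends to be smaller in heavier animals, in horses than in ponies, and in geldings than in mares. About a third of the group may show none at all. That rules out dividing everything by one number to recover resting values, and it means an animal that is low at rest could look unremarkable without my knowing which one.

If I want results that can be compared across the fortnight, I need the same resting conditions on both days. I'll remove hay and concentrates for three hours each time, draw for HMW before any meal is offered, and keep the two-hour blood for insulin.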